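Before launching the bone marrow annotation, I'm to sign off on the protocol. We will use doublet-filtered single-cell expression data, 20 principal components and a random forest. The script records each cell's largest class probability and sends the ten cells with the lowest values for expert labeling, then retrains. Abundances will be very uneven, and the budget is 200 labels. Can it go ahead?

Uneven abundances might alarm a reader, but that is where active learning is especially useful.

What makes me pause is the substitute for the familiar entropy score, since some innocent-looking changes to a selection rule ruin it. Moving to moderate uncertainty, whether the 75th percentile of entropy or the 25th of maximum probability, does worse than random. That is probably because a band short of the extreme misses the most instructive cases and covers little else.

This script makes no such retreat. The ten lowest maximum probabilities belong to the cells the model is least sure about, and on cleaned expression data at this budget, that rule works too.

Doublets have their own filter, and the labels go to the uncertain extreme, as they should. I'll approve it unchanged: take the lowest ten, label them, retrain, and continue to 200.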